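A respiration assay is supposed to reveal how hard mitochondria can work. Today I read that fat cells accustomed to 31°C outdo controls at that temperature, but can lose their lead when everyone is assayed at 37°C. What caps the warmed cells is unexplained.

Then came medaka eggs, where habit says to inject DNA into the cytoplasm. One plasmid yields far more protein from the yolk, perhaps because its promoter thrives in the surrounding layer, and so pulls ahead of a rival that it only ties in the cytoplasm. In each case, convention conceals one candidate's ability, though the mechanisms needn't be related.

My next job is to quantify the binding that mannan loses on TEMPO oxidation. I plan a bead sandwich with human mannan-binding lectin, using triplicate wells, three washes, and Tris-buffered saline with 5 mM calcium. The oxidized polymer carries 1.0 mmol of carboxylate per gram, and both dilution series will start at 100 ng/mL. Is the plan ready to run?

I have varied the candidates while leaving a conventional setting fixed. That rewards whichever candidate works best near the convention, and replication only makes the bias more precise. Oxidized mannan could be my cool-adapted cell or my yolk-loving plasmid, with calcium as the unexamined choice. I would then charge oxidation with too large a loss.

Arithmetic won't excuse me. My top concentration holds only 0.1 µM carboxylate, a fifty-thousandth of the calcium, yet this lectin can still under-report carboxylated mannan at 5 mM. From 30 mM upward, some of the missing signal reappears, possibly through a local charge effect. I shouldn't expect all of it back.

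So I'll expand the plan to both polymers at 5, 30 and 100 mM calcium, with separate blanks and matching wash and detection buffers. At each level, I'll take the ratio of oxidized to native concentration at the same unsaturated signal. My main figure will come from the lowest level where that ratio flattens, with more levels added if it is still falling.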